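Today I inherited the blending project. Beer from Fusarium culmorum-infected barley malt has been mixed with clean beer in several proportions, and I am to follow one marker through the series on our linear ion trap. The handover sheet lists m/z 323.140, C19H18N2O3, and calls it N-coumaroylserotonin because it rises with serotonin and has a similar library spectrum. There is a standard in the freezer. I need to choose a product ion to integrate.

My habit is to choose from the standard's fragments, but its 147.044 ion could miss this marker. In such beer, the feature can give cinnamoyl at 131.050 instead, with the extra oxygen on the amine and the precursor unchanged. Serotonin trends and library resemblance cannot settle that. Evidence is limited, so I will fragment the unblended infected-malt beer first, then spike in the standard. If the native peak gives 131 and elutes separately, I will integrate 323.1 → 131.05 and report relative responses for a putative oxygenated cinnamoyl-serotonin derivative.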